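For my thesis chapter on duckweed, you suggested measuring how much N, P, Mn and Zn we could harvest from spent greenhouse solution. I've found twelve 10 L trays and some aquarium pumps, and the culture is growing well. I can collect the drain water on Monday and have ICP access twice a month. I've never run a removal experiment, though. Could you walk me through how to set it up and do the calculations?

I'd run a 14-day batch experiment, measuring both what leaves the water and what ends up in the duckweed. Use four trays of drain water with plants, four without, and four of half-strength drain water with plants, in case full strength slows growth. Shade the unplanted trays to mimic the mat, so they show background losses without an algal bloom.

On Monday, collect about 100 L, mix it and record pH and EC. Fill each tray with 8 L, mark the level and randomize positions. Add equal weights of rinsed, blotted duckweed, enough for about 70% cover, and dry three extra portions for starting dry mass and composition. Aim for 22 to 25 °C and 16 hours of light at 150 to 200 µmol/m²/s. Skip the pumps, since duckweed prefers still water.

Sample on days 0, 2, 4, 7, 10 and 14, after topping up with deionized water and stirring. Filter at 0.45 µm and acidify one portion to 2% nitric acid for P, Mn and Zn, which will keep until your ICP slot. ICP won't give you nitrogen, so freeze an unacidified portion for nitrate and ammonium, and book combustion analysis for tissue N. Record pH each time, because precipitation can masquerade as uptake, especially above about 7.

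Thin to the starting cover whenever the mat closes, keeping everything removed, and harvest fully on day 14. Rinse, dry at 65 °C, weigh and grind each tray's material, then acid-digest a subsample for ICP.

Removal in mg is starting concentration times starting volume, minus final concentration times final volume, minus anything withdrawn in samples. Recovery is total harvested dry mass times tissue concentration, minus the inoculum's content. For example, growing from 1 g to 6 g at 10 mg P/g recovers 50 mg P. Divide by tray area and days for mg/m²/day, treating each tray as one replicate. Make that your headline figure, since strong drain water can show little percentage removal despite excellent growth.

Compare removal with recovery for each element, especially Mn. In hydroponic crops, anywhere from none to over half of the Mn leaving solution may not end up in the plants, even at pH 5.8. Duckweed trays may differ, so treat Mn removal as an upper bound on what you can harvest until you have tissue results. Report any gap as unaccounted for. Analyzing an acid rinse of the emptied trays could help locate it.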